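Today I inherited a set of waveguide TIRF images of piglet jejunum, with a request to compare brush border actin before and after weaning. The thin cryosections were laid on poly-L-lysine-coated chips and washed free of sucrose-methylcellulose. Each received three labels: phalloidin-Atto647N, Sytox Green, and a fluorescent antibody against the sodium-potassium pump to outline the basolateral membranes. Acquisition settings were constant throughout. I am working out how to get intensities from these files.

These images form when light guided along the chip excites fluorophores within roughly 150 nm of its surface. Anything fluorescent lying on the waveguide therefore shows up strongly alongside the tissue.

That becomes troublesome when phalloidin shares a section with a CellMask dye, because the pairing leaves dense spots that can be mistaken for actin. In that case I would want the stains on separate sections. My membranes, however, were outlined with an antibody, and no membrane dye was applied. Phalloidin combines cleanly with antibody and nuclear labels, and Atto647N alone gives me no reason to distrust the channel. There is also no chip-bound membrane dye that needed bleaching.

I will use the files as they are and analyze all three channels from the same section. I will locate well-oriented enterocytes from their outlines and nuclei, draw regions over the brush borders, subtract local background, and record mean phalloidin intensity. Then I will average within each piglet and compare the two groups, with animals as the replicates.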